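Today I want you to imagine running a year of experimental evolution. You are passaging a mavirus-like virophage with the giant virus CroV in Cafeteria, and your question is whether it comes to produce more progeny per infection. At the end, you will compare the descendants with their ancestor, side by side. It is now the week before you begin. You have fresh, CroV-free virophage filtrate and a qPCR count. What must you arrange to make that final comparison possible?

The usual move is to freeze some ancestral filtrate, but these particles reportedly lose their infectivity on freezing. Their DNA would still register, so you could load equal genome counts and mistake storage damage for adaptation. The report comes without measurements, and you can check it by infecting cells with fresh and thawed portions. Until then, don't stake a year on that tube.

Put your ancestor inside a cell instead. Give the filtrate to a host that has no inducible virophages, withhold CroV, and allow a week for integration. Clone from a culture averaging 0.1–0.3 copies per genome, find carriers by qPCR, and cryopreserve them.

To get particles back, thaw a clone, infect it with CroV, and filter twice once at least 90% of cells are dead. You won't get much, so amplify once in unmodified host, using CroV at a multiplicity of 0.1 and virophage at no more than 0.01. Higher doses inhibit the CroV it depends on.

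Each clone usually captures just one variant. So delay your start, recover and sequence that variant, and found your evolving lines from it.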